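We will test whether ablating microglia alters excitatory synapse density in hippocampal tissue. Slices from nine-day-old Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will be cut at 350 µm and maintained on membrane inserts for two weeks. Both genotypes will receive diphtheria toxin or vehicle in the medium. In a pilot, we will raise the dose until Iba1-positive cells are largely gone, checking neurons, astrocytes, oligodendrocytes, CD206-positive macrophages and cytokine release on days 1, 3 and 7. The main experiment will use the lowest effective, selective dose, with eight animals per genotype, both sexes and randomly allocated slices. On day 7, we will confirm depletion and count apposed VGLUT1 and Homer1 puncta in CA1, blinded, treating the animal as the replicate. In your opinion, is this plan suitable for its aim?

Picture us on day 7 with few Iba1-positive cells and a changed synapse count, and consider what besides microglial ablation could have put us there.

We can start with targeting. Tmem119 expression is still developing in young mice and tends to fall in culture, which could matter if it drove the receptor directly. Here Cre removes the stop cassette permanently, and Cx3cr1 then maintains receptor expression. Incomplete recombination would show up as surviving microglia in the pilot. Requiring both genes also protects Tmem119-expressing fibroblasts, while the CD206 check covers the most plausible macrophage bystanders.

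Next, raising the dose until microglia disappear could take us into nonspecific toxicity, perhaps damaging synapses without killing neurons. Cell markers alone might miss that. However, mouse cells lacking the introduced receptor are highly resistant, and toxin-treated, receptor-negative slices undergo the same synapse count, so we would see it directly. Vehicle-treated slices of both genotypes likewise reveal any baseline effect of the modified Cx3cr1 allele. Systemic sickness cannot contribute in a dish.

Could Iba1 disappear while the microglia remain? That is unlikely, since reactive microglia generally retain or increase it, and cells whose protein synthesis is blocked long enough to lose it should die. Repopulation is covered by confirming depletion at the endpoint. Dying microglia could also release cytokines and provoke astrocytes, but the pilot examines both early and late. Some contribution from debris may remain, though that belongs to the effect of ablation, which is what we are testing. It would become a problem only for a narrower claim about pruning. Finally, requiring apposed VGLUT1 and Homer1 makes stray uncleared fragments less likely to count as synapses.

I would go ahead as planned. I am reasonably confident that the risk of a hidden artifact is low, because the plausible routes to one are either blocked by the genetics or visible in the existing comparisons. The design suits the question of whether ablation alters excitatory synapse density in these slices.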